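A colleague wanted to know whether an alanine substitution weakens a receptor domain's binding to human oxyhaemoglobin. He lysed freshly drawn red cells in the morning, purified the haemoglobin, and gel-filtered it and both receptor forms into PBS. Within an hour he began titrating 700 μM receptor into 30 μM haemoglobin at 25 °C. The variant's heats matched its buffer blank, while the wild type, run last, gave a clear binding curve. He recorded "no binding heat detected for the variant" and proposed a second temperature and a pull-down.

His reading is sound, and he should proceed. Flat traces raise a handling concern when oxyhaemoglobin has stood overnight above about 1 mM tetramer without reductant, which can abolish binding, probably by oxidising surface residues. His haemoglobin was inside red cells that morning and was used dilute, straight after gel filtration. The wild-type curve also shows that it could still bind at the end of the session. There is no reason to repeat the work with β-mercaptoethanol.

The ordinary follow-up has five steps.

First, subtract the matching receptor-into-buffer blank from each titration. Fit the wild-type data, stating whether haemoglobin is counted as tetramer, dimer or haem. One receptor per αβ dimer corresponds to two receptors per tetramer. Leave the variant unfitted, because a featureless trace cannot supply a dissociation constant.

Second, confirm the variant's concentration and check that it is soluble and folded. A substitution that unfolds the domain says little about the binding surface.

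Third, repeat both titrations and their blanks at another temperature, such as 15 °C, preparing the proteins as before. Binding enthalpy usually changes with temperature, so an interaction that gives almost no heat at 25 °C may become visible.

Fourth, run the pull-down with the wild type as a positive control and empty beads as a negative control. Plain buffer is reasonable with dilute haemoglobin. NMR would also serve, as either assay can reveal binding that calorimetry misses.

Fifth, report the results together. If a curve appears at the new temperature, fit it and compare it with the wild type at that temperature. If only the pull-down is positive, say that the variant still binds but that its affinity was not measured. If everything is negative and the variant is folded, conclude that the substitution reduces binding below the detection limits of these assays.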